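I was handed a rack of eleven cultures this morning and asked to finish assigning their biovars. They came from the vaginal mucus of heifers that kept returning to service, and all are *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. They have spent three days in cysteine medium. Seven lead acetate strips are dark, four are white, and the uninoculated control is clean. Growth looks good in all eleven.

Most people would write down seven intermedius and four venerealis, then autoclave the rack. I can only justify the seven, because three days is too short for about a fifth of intermedius isolates, even thriving ones. I will mark the four as pending and keep them and the control microaerobic at 37 °C until day five, when most slow producers will have shown. Any that darken join the seven. For any still white, I will run the L-cysteine transporter PCR, taking 310 bp as venerealis and 714 bp as intermedius.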